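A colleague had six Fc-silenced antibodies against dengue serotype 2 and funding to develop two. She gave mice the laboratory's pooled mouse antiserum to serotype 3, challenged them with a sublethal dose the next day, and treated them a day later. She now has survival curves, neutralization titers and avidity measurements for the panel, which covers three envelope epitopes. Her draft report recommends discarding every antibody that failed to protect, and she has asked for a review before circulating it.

The rejections are premature. Treatment seems to work partly by outcompeting enhancing antibodies, and mice make a different repertoire from people. An antibody that fails against mouse serum can still protect against human serum.

She should obtain convalescent sera from at least two people whose only dengue infection was with another serotype, and find each serum's peak enhancing dilution on K562 cells. At that dilution, she should preincubate serum with virus, add candidate, then add cells and read infection at 48 hours. Cutting infection below about half the serum-only level at 1,000 ng/mL provisionally predicts protection. Across her three epitopes, this is a better guide than neutralization or avidity, though insufficient for rejection.

She should then pilot each serum's dose in mice and retest all six antibodies, including nonbinding, known protective and nonimmune-serum controls. Those outcomes should decide what gets discarded, with her existing curves helping to rank the remainder. The supporting evidence is limited, and human serum may simply be easier to overcome, so she should check that donors agree.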